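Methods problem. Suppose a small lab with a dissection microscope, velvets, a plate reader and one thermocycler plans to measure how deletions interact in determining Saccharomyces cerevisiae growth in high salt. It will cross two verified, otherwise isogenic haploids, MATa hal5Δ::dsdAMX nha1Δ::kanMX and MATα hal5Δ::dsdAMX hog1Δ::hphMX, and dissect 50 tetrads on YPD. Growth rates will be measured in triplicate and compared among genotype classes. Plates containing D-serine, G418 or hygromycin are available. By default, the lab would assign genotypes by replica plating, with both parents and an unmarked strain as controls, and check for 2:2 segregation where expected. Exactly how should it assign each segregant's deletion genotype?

Both parents carry hal5Δ::dsdAMX, so every segregant will be hal5Δ, and D-serine resistance should segregate 4:0. That leaves me two loci to score, each with its own marker. Reading them from plates assumes that each marker tracks its deletion, that each drug selects only for its own marker, and that cells carrying the marker actually grow.

The verified parents settle the first point, and kanMX and hphMX do not confer meaningful cross-resistance. The third is less obvious. Hal5 supports Trk potassium transport, and its loss can hyperpolarize the membrane and increase uptake of cationic drugs, including hygromycin and G418. A marked spore might therefore die and be scored as carrying the wild-type allele. However, both parents are also hal5Δ, so they test resistance in exactly that background, each serving as the other's negative control. If sensitivity appeared only in the triple mutant, I would see tetrads with too few resistant spores, and the planned 2:2 check would expose it. Neither failure would pass silently.

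I also recall that HOG1 and NHA1 lie fairly close together on chromosome XII, perhaps 50 kb apart. If so, parental ditypes will predominate, and I might get roughly 15 spores in each recombinant class instead of 50. That would still allow the growth comparison, and linkage changes neither what the markers mean nor their individual 2:2 segregation. Dissecting on YPD also avoids selecting against salt-sensitive spores.

I see little risk of misassignment that the existing controls would miss, and no reason for routine PCR. The lab should replica plate as planned, scoring complete tetrads that segregate 2:2 for both drugs. G418 resistance alone means hal5Δ nha1Δ, hygromycin resistance alone means hal5Δ hog1Δ, resistance to both means the triple deletion, and resistance to neither means hal5Δ alone.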